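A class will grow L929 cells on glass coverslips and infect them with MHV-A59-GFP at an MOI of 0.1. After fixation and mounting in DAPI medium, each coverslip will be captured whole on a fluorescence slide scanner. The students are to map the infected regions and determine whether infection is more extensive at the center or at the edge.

Some syncytia in these cultures have no GFP, whichever instrument images them.

**1. What follows for the map?**

Outlining only green regions can omit infection, by an amount still unknown.

**2. What should the students do?**

They should fix near peak GFP, at about 20–24 hours, and also outline tightly packed DAPI clusters wider than 40 μm.

**3. Do those outlines belong in the final map?**

Some might be ordinary clumps, so students should check equally dense uninfected coverslips. They should keep the outlines if dark clusters are common and specific to infection.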